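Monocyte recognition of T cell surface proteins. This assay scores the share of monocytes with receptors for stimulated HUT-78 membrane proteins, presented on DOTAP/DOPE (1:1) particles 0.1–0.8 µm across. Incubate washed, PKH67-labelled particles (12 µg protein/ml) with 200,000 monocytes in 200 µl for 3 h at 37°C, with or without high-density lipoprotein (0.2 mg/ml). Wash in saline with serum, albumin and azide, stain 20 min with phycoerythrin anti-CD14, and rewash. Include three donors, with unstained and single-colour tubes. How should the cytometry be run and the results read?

First consider whether a monocyte needs a receptor to turn green. DOTAP is cationic and sticks to negatively charged cell surfaces, while DOPE promotes membrane fusion. Monocytes also readily engulf particles of this size, and 3 h at 37°C allows ample time for all three processes. Washing and azide afterwards will not remove fused or internalized dye. Many monocytes, possibly most, will therefore fluoresce regardless of the protein carried.

The listed controls cannot separate this from recognition. Unstained and single-colour tubes only establish autofluorescence and compensation. Inhibition by high-density lipoprotein is also ambiguous, because it can coat cationic particles and reduce their nonspecific uptake.

For each donor, add particles carrying no protein and particles carrying unstimulated HUT-78 proteins, matched as closely as possible for lipid dose, size, charge and brightness. Test each with and without lipoprotein. Run a parallel incubation at 4°C to limit uptake and fusion, and compete with excess unlabelled stimulated membranes, using unstimulated membranes for comparison.

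On the cytometer, exclude free particles and doublets, compensate PKH67 against phycoerythrin, and collect about 10,000 CD14-positive cells. Record median green fluorescence and percentage positive against the control particles.

As written, the assay measures total particle association and cannot give the share of monocytes with receptors. Only signal that exceeds the matched controls and is selectively competed away supports specific recognition. If background swamps that difference, switch to a neutral carrier.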